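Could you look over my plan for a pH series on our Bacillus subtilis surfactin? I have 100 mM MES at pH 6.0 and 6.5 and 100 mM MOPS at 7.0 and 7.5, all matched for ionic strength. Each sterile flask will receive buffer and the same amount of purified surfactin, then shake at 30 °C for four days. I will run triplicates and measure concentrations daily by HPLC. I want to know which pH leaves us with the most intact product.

Go ahead with the buffers you have chosen. The reason to favor MOPS alone arises in growing B. subtilis cultures, where 100 mM MES can sharply reduce how much lipopeptide the cells make. Your flasks receive purified surfactin and contain no cells, so there is no production to suppress, and matching pKa to pH is appropriate. Take a time-zero sample, confirm the pH at 30 °C, and express each later measurement as a fraction of its starting value. Then compare the loss curves and pick the condition that retains the most.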